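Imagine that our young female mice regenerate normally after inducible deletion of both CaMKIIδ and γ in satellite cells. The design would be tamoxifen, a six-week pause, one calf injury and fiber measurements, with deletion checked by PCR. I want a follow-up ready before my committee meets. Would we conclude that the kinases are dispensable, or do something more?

Most people would lengthen the pause and repeat. Yet CaMKII can still be found in dormant satellite cells three months after tamoxifen, and PCR cannot tell you whether it has gone.

Blot freshly sorted satellite cells from both legs of the same knockouts, one uninjured and one regenerated. Include controls, and quantify recombination and purity. A surviving band could come from slowly degraded protein, undeleted cells or other cell types in the sort, and the band alone favors none of them. Deal with deletion and purity first.

If clean, recombined cells lose the protein only after regeneration, normal repair still has two readings. Leftover kinase may have done the job, or division may have removed it early and repair managed without it.

In that event, injure, allow eight weeks, and check protein, fiber size and Pax7-positive cell numbers in a separate cohort. Reinjure the rest and measure at day 14, with matched Cre-negative floxed and Cre-only controls. Propose this as a pilot against one injury, and hold off on calling the kinases dispensable.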